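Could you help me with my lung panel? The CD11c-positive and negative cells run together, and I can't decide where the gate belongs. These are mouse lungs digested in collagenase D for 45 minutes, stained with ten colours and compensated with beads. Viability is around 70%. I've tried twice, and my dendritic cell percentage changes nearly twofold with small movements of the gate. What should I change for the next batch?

I'd stop gating on CD11c alone and add an autofluorescence check and macrophage exclusion. Lung CD11c really is a continuum, with monocytes and interstitial macrophages filling the middle, while autofluorescent alveolar macrophages overlap dendritic cells at the top. These are the changes I'd make, in order.

1. Remove the overlapping populations. From live CD45-positive singlets, exclude Siglec-F-positive alveolar macrophages and eosinophils, CD64-high macrophages, and a dump channel of CD3, CD19, NK1.1 (or NKp46) and Ly6G. Then gate CD11c against MHC II and take the double-high cluster. CD26 helps confirm it, especially in inflamed lungs, where dendritic cells can gain CD64. Split it with XCR1 or CD103 against CD11b.
2. Check spreading and compensation. Run a CD11c fluorescence-minus-one (FMO) control and unstained cells, both from digested lung. If the FMO is much broader or skewed, another colour is responsible. Recheck that colour with single-stained cells, since beads can mismatch, and change fluorochromes if the spread remains.
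3. Improve the CD11c signal. Use a bright dye away from the green autofluorescence, such as APC or PE-Cy7, and titrate it on lung after Fc block.
4. Reduce dead cell background. A viability of 70% is workable with a strict live gate, but perfusing, mincing gently and keeping cells cold after digestion should help. Your digest is reasonable, so try 30 minutes at about 1 mg/ml with 50 to 100 µg/ml DNase I only if viability stays low.

Before using more mice, replot your existing files as CD11c against MHC II, if you included it, and against an empty channel. A distinct cluster suggests that gating was the main problem, while a diagonal against the empty channel indicates autofluorescence.

Next time, stain spleen alongside. Poor separation there too points to the antibody or panel. Use the FMO as a lower limit, draw the gate around the cluster, and apply it to every sample, with counting beads for absolute numbers.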